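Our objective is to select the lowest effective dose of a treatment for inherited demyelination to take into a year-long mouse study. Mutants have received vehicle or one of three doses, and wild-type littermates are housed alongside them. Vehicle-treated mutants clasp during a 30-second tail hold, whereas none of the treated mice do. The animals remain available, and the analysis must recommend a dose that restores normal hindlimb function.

Dose selection will wait for a longer test, because partly rescued mice could look normal initially and close their legs minutes later. Subject to ethical approval and stopping for distress, each mouse will be filmed hanging for six unbroken minutes. We will measure hindlimb angles blind at 1–2 and 4–5 minutes, then rank doses by how closely their late angles approach those of wild types, which should mostly stay spread. This timing is unvalidated for treatment effects, so minute-by-minute plots and nerve conduction must support the choice.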